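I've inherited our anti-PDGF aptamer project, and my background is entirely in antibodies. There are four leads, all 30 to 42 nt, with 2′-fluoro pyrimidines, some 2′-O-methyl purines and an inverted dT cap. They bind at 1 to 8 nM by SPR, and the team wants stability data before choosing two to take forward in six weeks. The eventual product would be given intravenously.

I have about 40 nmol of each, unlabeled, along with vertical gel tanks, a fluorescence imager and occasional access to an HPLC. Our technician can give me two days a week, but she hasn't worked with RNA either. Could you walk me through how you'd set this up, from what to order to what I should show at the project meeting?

I'd compare all four in 90% human serum by denaturing gel, testing at least three donors separately because mild serum can hide differences. Order sera without heat inactivation, 15% TBE-urea gels, formamide dye, proteinase K, SYBR Gold, RNase-free consumables and, as a benchmark, the approved aptamer pegaptanib, capped but without PEG.

Spend two weeks ordering and practicing, then three running triplicates alongside the benchmark. Refold each, incubate at 2 µM and 37°C, and sample 10 µL at 0, 5 and 15 minutes and 1, 4, 8, 24, 48 and 72 hours, including buffer controls. Quench with EDTA, freeze, then digest and load about 2 pmol. Budget 3 nmol per lead, and reserve HPLC for ties. If nothing decays, try more donors.

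Show gels, percent intact over time, half-lives relative to pegaptanib in each serum and SPR affinity, ideally with binding retained at 24 hours. Favor leads that match or beat it in the harshest serum and last in the others. That's only a rough guide, since pegaptanib is an eye drug. Mention that, unlike antibodies, these will clear rapidly through the kidneys unless conjugated, usually to PEG.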